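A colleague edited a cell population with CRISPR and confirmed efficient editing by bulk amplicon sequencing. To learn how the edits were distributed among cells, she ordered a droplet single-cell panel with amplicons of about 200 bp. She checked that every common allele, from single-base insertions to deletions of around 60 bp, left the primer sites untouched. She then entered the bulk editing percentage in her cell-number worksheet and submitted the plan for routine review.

The primer check was necessary, but it does not establish that every allele will be detected. In short droplet amplicons, deletions beyond about 40 bp can be substantially under-reported, possibly because their products supply too few reads per cell. Her worksheet may therefore promise more edited calls than she will get.

The main revision is to enter the bulk frequency of small indels in place of total editing. This equals E × (1 − L), with E the edited fraction and L the proportion of edits that are long deletions. If a quarter of her edits are long, she should plan for a quarter fewer edited allele calls. Her 60 bp deletions leave about 140 bp, well under the provisional warning level of 170 bp.

Support for these thresholds is slim, so she should run both assays on one sample and compare indel sizes target by target. Wherever long deletions are recovered, she can restore the bulk figure. Her final cell count should be the biallelic cells needed, divided by that pilot's biallelic fraction and genotyping rate.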